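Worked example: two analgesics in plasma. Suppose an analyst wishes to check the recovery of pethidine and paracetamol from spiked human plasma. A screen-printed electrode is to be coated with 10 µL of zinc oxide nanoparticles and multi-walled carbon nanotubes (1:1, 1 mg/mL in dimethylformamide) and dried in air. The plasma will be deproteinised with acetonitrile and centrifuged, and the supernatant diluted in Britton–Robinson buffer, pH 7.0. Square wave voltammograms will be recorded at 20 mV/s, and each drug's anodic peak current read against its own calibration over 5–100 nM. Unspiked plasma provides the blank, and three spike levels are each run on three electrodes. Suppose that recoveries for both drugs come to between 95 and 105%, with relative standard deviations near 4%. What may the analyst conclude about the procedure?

Let's start with what gives each peak. Paracetamol is an easily oxidised phenol, and at pH 7 on a carbon electrode we expect it at roughly 0.3–0.4 V against Ag/AgCl. Pethidine oxidises at its tertiary amine, which is much harder, at roughly 0.7–0.9 V. Could the peaks merge, leaving us unable to assign either current? Square wave peaks are roughly 0.1–0.2 V wide, so the coating would have to close most of a gap of several hundred millivolts. It may shift and sharpen both peaks, but such a large selective shift is unlikely. And if both drugs fed one peak, reading that current against separate calibrations would generally overestimate them, which we don't see.

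Next we ask what the plasma brings along. Acetonitrile removes protein but leaves small oxidisable molecules, notably urate, which responds near paracetamol. At nanomolar drug levels that deserves a look, and the unspiked plasma is where we would see it. A background that swamped the peak, or residual material that fouled the surface, would have to disturb the added signal by more than about 5% to matter. Near-complete recovery at three levels, with about 4% scatter across electrodes, tells us that neither is doing so appreciably in this plasma at this dilution. The same figures argue against much drug being lost with the protein pellet.

So we may conclude that the procedure recovers and measures both pethidine and paracetamol in this spiked plasma with good accuracy and repeatability, at the levels tested within the 5–100 nM calibration range after dilution. Recoveries of 95–105% with relative standard deviations near 4% show no important preparation loss or matrix bias, and the recovery check has succeeded.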